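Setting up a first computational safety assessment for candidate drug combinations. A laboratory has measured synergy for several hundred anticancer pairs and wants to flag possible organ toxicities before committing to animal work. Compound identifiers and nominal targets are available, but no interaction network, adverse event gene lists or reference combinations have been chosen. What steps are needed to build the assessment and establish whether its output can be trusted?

Build the reference set first, then test whether a network score predicts toxicity better than the single drugs' known effects do.

1. Choose a few endpoints, such as marrow, liver, heart, kidney and peripheral nerve toxicity. Decide whether you are predicting total toxicity or excess over the single agents.
2. Curate reference combinations from trials and labels, recording doses and grade 3 or higher events. Aim for several dozen toxic and tolerated pairs per organ. An unreported pair is not a negative, and TWOSIDES is best kept as supporting evidence.
3. Standardize compounds to InChIKeys and expand targets through ChEMBL, since off-targets often drive toxicity. Start with a 1 µM cutoff, refined by unbound exposure where known.
4. Use a human interaction network, such as STRING above 0.4.
5. Assemble organ gene lists from curated CTD entries and Open Targets safety data. Exclude evidence derived solely from your reference drugs to avoid circularity.
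6. Score by propagation and enrichment. Raw distance can point backward, because synergistic pairs without warnings tend to lie closer than antagonistic, flagged pairs to both disease and toxicity genes. Run a random walk from each pair's pooled targets (restart 0.5), keep non-seed genes above the probability elbow, and run positive-tailed preranked enrichment against lists of 5 to 500 genes. Heart and nerve scores can stay reversed, so check the direction for every organ. Flag CYP, transporter and hERG liabilities separately.
7. Validate by holding out whole drugs, because random pair splits leak information. Report precision, recall, specificity and AUC with confidence intervals, against baselines of target count, single-agent toxicity and mean distance to the nearest toxicity gene, z-scored against 1,000 degree-matched random sets. Compare pairs with similar synergy so it cannot pass for safety.
8. Repeat with shuffled labels and with a second network, such as the STRING physical network at 0.7 or above, filtered by organ expression. Performance should fall to chance with the first, and rankings should largely survive the second.

Trust the score only for organs where it beats the baselines. Elsewhere, use overlapping label toxicities, or experimental profiling for poorly characterized compounds.

Before animal work, test 10 to 20 pairs spanning the risk range in relevant normal cells, such as hepatocytes, cardiomyocytes or marrow progenitors. Reusing the cancer screen's dose matrix lets you see directly whether the synergy is tumor selective.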